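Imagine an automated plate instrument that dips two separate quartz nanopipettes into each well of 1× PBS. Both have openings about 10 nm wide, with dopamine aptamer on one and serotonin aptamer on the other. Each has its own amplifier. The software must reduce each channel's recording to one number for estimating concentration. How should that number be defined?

Record sweeps from −0.5 to +0.5 V, and calibrate each channel's signed fractional change at +0.5 V, pipette relative to bath.

To see why, write the current at voltage V and concentration c as

I(V,c) = I₀(V) + B(V,c) + d(V),

where I₀ is the blank current, B is the change due to binding, and d is drift and noise. Subtracting the blank and dividing by it gives

S = (I − I₀)/I₀ = B/I₀ + d/I₀.

Only B carries concentration information. Detection thus depends on B exceeding d, which a large I₀ does not guarantee. For these pipettes, I₀ is larger in magnitude at negative bias, but the binding response appears at positive bias. Software that selects the biggest current can therefore miss it.

The algebra leaves the sign open, and so does the targets' identical charge. At +0.5 V, S is negative for dopamine, reaching roughly −0.1, and positive for serotonin.

Estimate d from repeated blank wells, confirm direction with standards and specificity with scrambled controls, and store a separate +0.5 V calibration for each channel.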